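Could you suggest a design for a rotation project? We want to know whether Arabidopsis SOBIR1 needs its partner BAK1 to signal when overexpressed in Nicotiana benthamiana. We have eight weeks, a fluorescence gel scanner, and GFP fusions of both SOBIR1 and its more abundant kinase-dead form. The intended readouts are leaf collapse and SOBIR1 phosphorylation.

Whatever you do to BAK1, you will be disturbing a partnership to learn about just one of its effects. Because functions share physical parts, others can fail alongside it and inflate its apparent importance. Pharmacologists meet this when they mutate the surface through which BRAF molecules pair. Some inhibitors then bind less well, so a lost drug response may partly mean that less drug is bound.

Your equivalent of too little drug is too little receptor. Despite what the kinase-dead form suggests, silencing BAK1 homologues lowers SOBIR1 protein, for reasons still unsettled. Healthier leaves after knockdown could therefore overstate BAK1's contribution to signalling.

Build the project around unsilenced plants. Co-express SOBIR1 with a neutral control, wild-type BAK1, or untagged dominant-negative D416N or C408Y, using an OD600 of 0.5 per construct and 1 for P19. At about 40 hours, immunoprecipitate from equal total protein and check that SOBIR1 levels are comparable, adjusting the inoculum otherwise. Score collapse on parallel leaves, and report phosphorylation as Pro-Q Diamond intensity divided by Sypro Ruby intensity, with kinase-dead SOBIR1 showing the background.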